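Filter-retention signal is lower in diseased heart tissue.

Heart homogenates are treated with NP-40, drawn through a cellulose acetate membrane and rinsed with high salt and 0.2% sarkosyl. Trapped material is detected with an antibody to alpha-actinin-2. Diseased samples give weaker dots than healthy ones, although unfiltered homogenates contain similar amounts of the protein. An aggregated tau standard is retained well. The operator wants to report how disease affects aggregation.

The filter may be trapping actin filaments that carry functional alpha-actinin. Losing this large pool can conceal a gain in scarce aggregates, and the tau standard cannot exclude that. Probe a duplicate membrane for actin. On pilot tissue, strengthen the extraction until actin is undetectable but a known aggregate is still retained, easing off if that aggregate vanishes. Extra sarkosyl alone may not suffice. Then repeat the comparison. Meanwhile, report a possible loss of cytoskeleton-bound protein, with aggregation unresolved and possibly increased.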